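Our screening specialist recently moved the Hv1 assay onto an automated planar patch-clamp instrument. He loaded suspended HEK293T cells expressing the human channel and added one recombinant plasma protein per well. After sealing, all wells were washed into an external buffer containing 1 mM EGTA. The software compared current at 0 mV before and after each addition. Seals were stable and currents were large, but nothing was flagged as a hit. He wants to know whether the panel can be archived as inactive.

Rerun the panel in external buffer without chelator before archiving anything. EGTA or EDTA alone shifts Hv1 activation by approximately −40 mV in these cells, after which even albumin adds nothing. A before-and-after ratio can thus stay near one for a real activator, whichever instrument records it.

First, wash out any seal enhancer thoroughly with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no added divalent ions. Internally, use 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. Check that seals hold in these solutions.

Second, assign wells to buffer only, protein only, 1 mM EGTA only and protein with EGTA, all at the same pH. Include 500 µM albumin as a positive control and an unrelated protein of similar mass as a negative control. Repeat this layout for each protein and any new cell type, since masking varies and is much weaker in sperm.

Third, collect full activation curves. From −60 mV, deliver 1.5 s pulses up to +60 mV at 10 s intervals. Convert currents using G = I/(V − Vrev), with Vrev the reversal potential, and fit G = Gmax/[1 + exp(−zF(V − V½)/RT)]. Here V½ is the midpoint, z the effective gating charge, F the Faraday constant, R the gas constant and T the absolute temperature. Call hits from negative V½ shifts in the chelator-free wells, and keep those that vanish in EGTA.

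Fourth, retest hits on H140A, which binds zinc about thirtyfold more weakly. A preserved response weighs against simple zinc removal.

Finally, see whether S3–S4 loop swaps or mutations alter the response, treating H193 cautiously because it also coordinates zinc. Confirm association by FRET or single-molecule colocalization. These checks matter because the mechanism of the chelator shift is unsettled, and metal removal may contribute to any hit.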